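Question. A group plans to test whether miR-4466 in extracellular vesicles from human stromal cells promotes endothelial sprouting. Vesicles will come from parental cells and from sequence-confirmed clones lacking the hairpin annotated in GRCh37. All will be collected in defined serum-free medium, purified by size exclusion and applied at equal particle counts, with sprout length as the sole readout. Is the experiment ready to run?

Model answer. Contamination with bovine vesicles would normally come to mind, but the medium contains no serum. What remains untested is the inference from a missing gene to a missing molecule. When a brief sequence has been placed using a partial genome, copies outside that genome's coverage may go on supplying it.

GRCh37 leaves out most ribosomal DNA, and miR-4466 matches a transcribed part of those repeats as well as chromosome 6. Both vesicle preparations might therefore carry it. Similar sprouting would then be taken to exclude a cargo that had never been removed.

The experiment needs a further check, because the annotated locus may not account for all the RNA. This remains a suspicion for vesicles, and results in cells vary between laboratories. Ribosomal transcription does not demonstrate mature production or packaging, and miR-1275, which also matches the repeats, can become undetectable by RT-qPCR after its own gene is deleted in one cell line.

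The group should query a gapless assembly with the mature sequence, treating additional matches as unproven sources. They should then quantify mature miR-4466 in parental and edited cells and in their vesicles, using a target-free synthetic RNA pool as the blank. Sprouting assays should begin once the edited cells' vesicles are shown to be depleted.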